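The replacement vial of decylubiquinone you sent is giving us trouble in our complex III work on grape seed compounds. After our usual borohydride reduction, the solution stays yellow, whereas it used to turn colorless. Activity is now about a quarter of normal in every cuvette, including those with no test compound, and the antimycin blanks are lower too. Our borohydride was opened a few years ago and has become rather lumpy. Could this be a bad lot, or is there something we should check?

The borohydride is much more likely to be at fault than the new vial. It takes up moisture, cakes and loses reducing power, and the persistent yellow color means oxidized quinone remains. Too little decylubiquinol would lower both your activity and your antimycin blanks, which largely reflect direct reduction of cytochrome c by the quinol.

Reduce a small aliquot with fresh sodium or potassium borohydride, alongside one with your old powder. If only the fresh reagent clears it within a few minutes, you have your answer.

- Add a few milligrams to about 250 µL of 10 mM quinone in ethanol, with a little water to help it dissolve, and mix until colorless.
- Destroy the excess with small additions of dilute HCl until bubbling stops, leaving the tube vented. Finish at pH 2 to 3, since the quinol reoxidizes quickly in alkali.
- Spin down any solids and keep the solution dark and on ice, or in aliquots at −80°C.
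- Check a dilution in ethanol. The strong peak near 275 nm should give way to a weaker one near 290 nm.

Confirm that control activity has recovered, then repeat the affected grape seed measurements, since low substrate can change apparent inhibition. Store the new borohydride in a desiccator.

If the solution stays yellow with fresh reagent, send us the lot number and spectra so we can look into a replacement.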